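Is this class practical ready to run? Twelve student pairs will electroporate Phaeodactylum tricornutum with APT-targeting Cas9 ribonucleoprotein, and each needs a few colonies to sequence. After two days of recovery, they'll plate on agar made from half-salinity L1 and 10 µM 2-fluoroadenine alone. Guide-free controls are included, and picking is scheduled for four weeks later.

Best answer: Slow growth is the obvious fear with a fixed timetable, but four weeks comfortably exceeds the usual wait of two or so.

What your plan doesn't check is whether the selective medium lets the wanted cells through efficiently. A clean negative control only shows that unwanted cells die. Plates can pass that test, make perfect biochemical sense, and still lose many new mutants.

Your recipe is likely to do so, leaving some pairs with nothing to sequence and believing that they botched the electroporation.

Make one change before pouring: include 5 mg/L adenine with the 10 µM 2-fluoroadenine. APT knockouts are recovered substantially better that way, and selection holds. Students may object that adenine harms wild-type cells and that the mutants lack the enzyme to salvage it. Both points are true, and the benefit has no known mechanism. Its size is uncertain too, so rehearse with one transformation divided between both recipes. Use the confirmed yield on the adenine plates to decide how many cells each pair needs.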